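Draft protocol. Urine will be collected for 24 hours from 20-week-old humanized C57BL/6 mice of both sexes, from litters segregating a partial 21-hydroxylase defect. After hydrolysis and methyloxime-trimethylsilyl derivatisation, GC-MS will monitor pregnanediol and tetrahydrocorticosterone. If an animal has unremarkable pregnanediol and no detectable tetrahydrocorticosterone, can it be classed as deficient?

Comments. Both readouts presume that mice excrete what people would. Since clearance chemistry varies with species and sex, a missing product may be normal, and an accumulating precursor may emerge in an unmonitored form.

Here, wildtype males also lack detectable tetrahydrocorticosterone, so this rule would label healthy animals deficient. Ordinary pregnanediol settles nothing, because mice hydroxylate progesterone metabolites further. The demonstrated marker in both sexes is tetrahydroprogesterone with three extra hydroxyls, provisionally at 6, 11 and 16. Revise as follows.

1. Acquire full scans from known mutants and wildtypes of each sex.
2. Locate the mutant-enriched peak, starting from the calculated m/z 683, 652 and 562.
3. Exclude tetrahydrocortisol by whole spectrum and retention index, then select monitoring ions.
4. Set sex-specific cutoffs and test them in independent genotyped mice, checking plasma progesterone.
5. Use low tetrahydrocorticosterone as corroboration in females only.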